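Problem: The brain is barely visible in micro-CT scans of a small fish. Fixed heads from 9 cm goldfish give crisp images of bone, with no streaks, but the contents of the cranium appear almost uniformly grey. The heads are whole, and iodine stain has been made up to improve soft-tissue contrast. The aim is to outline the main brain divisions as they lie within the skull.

Most people would immerse the head just as it is. However, the lenses then take up so much iodine that they harden the beam, and adjacent brain may read falsely dark. Air and water calibration will not fix this.

Take out both lenses first. Make a short incision where cornea meets sclera, divide the suspensory ligament and accommodatory muscle, and lift each lens free, leaving its eye cup undisturbed. Keep the cranium shut, since stain replaced daily penetrates in about four days. The bias has not been quantified, so examine your first stained scan for orbital streaks.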